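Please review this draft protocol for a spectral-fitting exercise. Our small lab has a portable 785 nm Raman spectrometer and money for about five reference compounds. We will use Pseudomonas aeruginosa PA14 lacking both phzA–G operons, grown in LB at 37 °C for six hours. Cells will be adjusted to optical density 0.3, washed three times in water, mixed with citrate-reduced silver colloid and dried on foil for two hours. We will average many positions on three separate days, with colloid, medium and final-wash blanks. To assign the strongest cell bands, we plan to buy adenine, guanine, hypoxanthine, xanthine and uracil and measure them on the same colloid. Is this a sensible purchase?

The purchase only works if the strongest bands come from small molecules resembling these five. With silver colloid I am measuring whatever reaches and binds the metal, so the bulk composition of the cell is a poor guide. Bacteria washed into water starve, degrade RNA and release purine bases, which bind silver strongly and usually dominate at 785 nm. Three washes and two hours of drying give ample opportunity for that.

My first worry with P. aeruginosa would be pyocyanin, which is strongly enhanced at this wavelength and could leave me fitting nucleobases to a pigment spectrum. But deleting both phzA–G operons removes phenazine synthesis altogether. Pyoverdine absorbs far from 785 nm, is not strongly induced in LB and should largely wash away. Quinolones may remain with the cells, but they have no comparable resonance advantage, so I doubt they would dominate.

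I could also get an excellent fit to the wrong source, since yeast extract contains purines and citrate gives bands of its own. The washes and the colloid, medium and final-wash blanks address that. Averaging positions over three days deals with uneven drying and occasional hot spots.

That leaves an incomplete reference set. Uric acid or AMP could contribute, and uracil will probably be the weakest of my five. Still, adenine, guanine, hypoxanthine and xanthine cover the main expected purines, including the strong ring-breathing bands around 650–740 cm⁻¹. AMP would largely resemble adenine, while substantial uric acid should leave visible residuals. Neither gives me a firm reason to swap out uracil, a plausible RNA breakdown product. Measuring standards on the same colloid captures the shifts caused by adsorption. Competition for silver means the fitted weights will not be concentrations, but the aim is band assignment.

I would buy the five compounds and proceed as drafted. Some minor bands may remain unassigned, but the risk of missing the dominant contributors is low.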